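A routine PCR sorts Listeria isolates into serotypes, or surface classes, without testing the surface itself. One band pattern is read as serotype 1/2b. Certain strains of other serotypes yield identical bands, having lost or acquired marker genes, so the 1/2b total runs high.

Immunologists use the protein CD4 to pull T cells out of a mixture. In rat spleen, though, most B cells of the marginal zone display it too, and would be expected to leave with them. Each method treats a shared tag as private property.

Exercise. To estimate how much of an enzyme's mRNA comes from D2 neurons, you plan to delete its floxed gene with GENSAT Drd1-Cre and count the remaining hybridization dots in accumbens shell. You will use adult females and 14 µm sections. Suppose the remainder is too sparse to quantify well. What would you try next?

Solution. This subtraction lets one tag define what is removed, so anything else it reaches is counted with the target. Drd1-Cre corresponds to the CD4 antibody, and D2 neurons to the lost B cells. The driver can clear a floxed transcript from most shell D2 neurons, for reasons still unsettled. If your gene behaves like the one for which this is known, you will underestimate the D2 share.

Change the animals before increasing amplification. Co-label Drd1 and Drd2 in Cre-negative mice, and read the D2 share directly. Process conditional sections alongside to see whether their D2 cells fall below that standard. Include a germline null as the floor for both populations: a probe directed at the deleted exons can mark about one null cell in five, so your sparse remainder may be largely background.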